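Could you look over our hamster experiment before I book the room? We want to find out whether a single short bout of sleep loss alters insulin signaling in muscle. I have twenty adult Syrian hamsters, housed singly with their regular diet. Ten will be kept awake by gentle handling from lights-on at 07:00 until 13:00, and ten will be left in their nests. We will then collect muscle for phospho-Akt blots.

Pilot the energy balance first, because feeding and fasting both shift phospho-Akt. Mice treated this way can drop about 5% in weight with food available, and intake varies from unchanged to over double. Labs disagree, so check your hamsters.

Measure consumption, counting hoarded and spilled food as uneaten. Weigh at 13:00 on two baseline days and after treatment.

If they get lighter, pair-feeding won't reproduce the deficit. Add fasted hamsters left to sleep, or supplement during handling. If they eat more, match rations or fast both groups. Keep weighing, since bigger meals don't rule out a deficit.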